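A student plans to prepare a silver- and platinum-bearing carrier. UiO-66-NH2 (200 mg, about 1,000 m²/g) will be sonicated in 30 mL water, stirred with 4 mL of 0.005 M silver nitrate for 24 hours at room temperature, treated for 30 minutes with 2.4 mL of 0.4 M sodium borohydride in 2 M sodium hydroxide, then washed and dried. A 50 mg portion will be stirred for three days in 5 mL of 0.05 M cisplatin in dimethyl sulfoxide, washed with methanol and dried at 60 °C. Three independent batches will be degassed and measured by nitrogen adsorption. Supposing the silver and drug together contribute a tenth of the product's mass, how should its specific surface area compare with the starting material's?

If the framework survived and the guests merely added mass, the area would be 0.9 × 1,000, or about 900 m²/g, with pore blocking lowering it somewhat further. That estimate depends on the framework withstanding each treatment.

UiO-66-NH2 generally tolerates water and dimethyl sulfoxide at room temperature, but the borohydride is supplied in strong alkali. The 2.4 mL of 2 M sodium hydroxide delivers 4.8 mmol into about 36 mL, giving 0.13 M hydroxide, or roughly pH 13. The 200 mg of framework contains only about 0.7 mmol of linker, or 1.4 mmol of carboxylate groups. Hydroxide is thus in more than threefold excess over the groups it displaces from zirconium, and 30 minutes at this pH is enough for extensive attack.

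The linker will dissolve as aminoterephthalate and be washed away, leaving largely amorphous hydrous zirconia with silver before any cisplatin is added. Three batches could agree well because all suffer the same damage. Powder X-ray diffraction after reduction should show weakened or absent framework reflections. To preserve the carrier, the student should use a small excess of fresh, cold borohydride without sodium hydroxide and confirm that crystallinity is retained.

As planned, the surface area should fall far below 900 m²/g, at a rough estimate to a few hundred m²/g or less, mainly because the framework has been destroyed.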